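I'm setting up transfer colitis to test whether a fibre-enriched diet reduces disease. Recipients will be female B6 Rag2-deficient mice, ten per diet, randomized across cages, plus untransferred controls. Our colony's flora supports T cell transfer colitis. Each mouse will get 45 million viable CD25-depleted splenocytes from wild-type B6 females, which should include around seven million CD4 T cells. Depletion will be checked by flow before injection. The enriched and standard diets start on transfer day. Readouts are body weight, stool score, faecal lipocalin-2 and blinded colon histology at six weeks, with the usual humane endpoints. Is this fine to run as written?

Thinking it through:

The flora supports disease, the donors match in sex and strain, and histology is blinded, so I have little concern about rejection, an unsuitable colony or scoring bias. Diet is delivered by cage, which makes cages the replicates, but spreading the mice over several per diet covers that.

The inoculum gives me pause. Seven million CD4 cells is about fifteen times the usual naive dose, and I can't assume that more cells means more colitis. The model depends on a small population expanding extensively in an empty host without regulation. Forty-five million splenocytes will start filling that space, competing with one another for cytokines and antigen and limiting the expansion of flora-reactive clones.

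Would CD25 depletion still leave them unrestrained? Some splenic Foxp3-positive cells express little or no CD25. If they make up just two or three percent of the remaining CD4 cells, each mouse receives 140,000 to 210,000 regulatory cells, comparable to numbers given deliberately for protection. Their ratio to effectors is low, but those activated neighbours will supply IL-2, encouraging them to regain CD25 and expand. The flow check could therefore look excellent on transfer day while the graft rebuilds its own regulation over the following weeks.

I think mild, delayed or absent colitis at six weeks is more likely than not, although I can't exclude some disease. With nearly healthy mice on the standard diet, fibre would have little to reduce, and the untransferred controls would reveal that only after the experiment was spent.

I wouldn't run it as written. I would transfer about 400,000 to 500,000 sorted CD4-positive, CD25-negative, CD45RB-high cells per mouse, keeping the diets and readouts as planned.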